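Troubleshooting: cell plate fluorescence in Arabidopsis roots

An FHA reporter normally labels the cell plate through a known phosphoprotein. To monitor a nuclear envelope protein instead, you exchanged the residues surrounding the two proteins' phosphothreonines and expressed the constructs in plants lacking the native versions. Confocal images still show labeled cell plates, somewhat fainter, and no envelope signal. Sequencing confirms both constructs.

Likely cause: The motif may be only part of what recruits the reporter. The plate protein could provide another binding surface or dominate the accessible phosphothreonine pool. Further +3 editing would address neither.

Checks: Confirm that both chimeras are phosphorylated and that changing the plate protein's threonine to alanine removes the signal. Compare FHA domains with differing preferences. Convergence on the plate protein points toward availability.

Main test: Predict the reporter's complex with each full phosphoprotein and locate contacts outside the motif that are exclusive to the plate protein. Disrupt them on each partner separately, then together. Progressive loss of signal supports a second surface only if phosphorylation and reporter levels are unchanged and aggregates are absent.

Possible remedy: Remove the original phosphosite, then transfer the surface along with the motif or screen different domains. Envelope signal must disappear without the kinase or the new threonine.

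Limits: These remedies are unproven, and the explanation draws on sparse bacterial evidence. Run the checks before raising more stable lines.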